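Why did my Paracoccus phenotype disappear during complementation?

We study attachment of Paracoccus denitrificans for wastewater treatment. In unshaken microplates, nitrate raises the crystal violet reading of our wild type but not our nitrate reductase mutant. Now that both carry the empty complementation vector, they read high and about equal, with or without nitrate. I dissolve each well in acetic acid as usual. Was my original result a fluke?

Not necessarily. Stain another plate and look at it before the acid goes in. Take side and underside photographs, then grade the band at the waterline separately from the film on the floor.

Anaerobic respiration can encourage attachment mainly on the floor, where oxygen is scarce. Meanwhile, a vector or its selection conditions can enlarge the band enough to bury a twofold effect in the combined reading. I can't say whether this happens in Paracoccus, so put your original plasmid-free strains on that same plate, everything with and without nitrate. Thicker bands in vector carriers, with floors that still differ by genotype, would point to masking.

For numbers from 200 µL cultures, leave 50 µL of 30% acetic acid on the floor for 15 minutes, covered and unshaken. Move it into 50 µL of fresh solvent. Then extract the walls with 250 µL for 15 minutes and take 100 µL. Multiply blank-corrected A590 by 100 for the floor and 250 for the band. This split is unvalidated, so if the first extraction disturbs the band or leaves floor stain behind, quantify your underside images instead.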